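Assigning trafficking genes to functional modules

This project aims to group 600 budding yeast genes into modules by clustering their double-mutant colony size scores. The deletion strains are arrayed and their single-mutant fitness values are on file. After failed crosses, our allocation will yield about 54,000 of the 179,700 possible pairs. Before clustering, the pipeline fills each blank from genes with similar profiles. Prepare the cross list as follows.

1. Draw 95 genes at random as a reference panel. With half or more of the pairs unmeasured, this can impute better than scattering crosses.
2. Cross each member with all 599 other genes, using 52,440 pairs. Recognizing similar genes requires shared partners, and scattering at 30% coverage supplies only 600 × 0.3² = 54, rather than 95.
3. Spend the remainder on random pairs outside the panel, withheld from imputation. The panel's benefit varies between labs, so check that predictions correlate with these scores before trusting any modules.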